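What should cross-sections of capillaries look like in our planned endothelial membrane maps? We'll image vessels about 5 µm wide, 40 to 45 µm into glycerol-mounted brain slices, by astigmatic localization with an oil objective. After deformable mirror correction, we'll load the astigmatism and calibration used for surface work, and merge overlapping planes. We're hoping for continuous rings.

Your rings depend on a surface measure of height remaining valid far below the surface. Correction is never complete, and when the remaining blur masks the shape changes that encode height, molecules get assigned too close to the focal plane.

At your depth, higher-order spherical aberration does this even in glycerol. Expect flattened bands that may fail to join, making an intact vessel wall look broken.

To get continuous rings, raise the astigmatism as you go deeper. Take a wx − wy versus z curve near the coverslip as your target. Simulate spots across 40 to 45 µm, leaving in the aberrations that your mirror doesn't correct, and pick the amplitudes that recover the target. Add these after correction, then record a short trial stack. Stretches of wall seen in two neighbouring planes should coincide before you commit to a full acquisition.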